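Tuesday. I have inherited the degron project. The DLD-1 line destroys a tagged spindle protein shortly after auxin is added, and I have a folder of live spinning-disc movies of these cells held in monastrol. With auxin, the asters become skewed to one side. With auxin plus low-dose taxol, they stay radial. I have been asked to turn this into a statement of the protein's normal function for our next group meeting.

My instinct is to say that it holds growth back. But what have I actually seen? Removing it distorts the aster, and damping microtubule dynamics prevents that. I could get both observations by removing something that helps microtubules form. Rapid degradation and live imaging improve the timing, yet I am still reading a shape whose cause is poorly understood.

So I need readouts that have a direction. I will chill cells with and without auxin for an hour, rewarm, and follow prometaphase spindle volume. I must capture time zero, since leftover polymer gives a head start. I will also purify the protein and ask whether it drives or inhibits tubulin assembly, and whether it protects polymer from cold. Sluggish regrowth plus extra polymer in the tube would make me call it a promoter, despite my instinct. Any statement about tip speed must wait for EB3 tracking.

The basis for my worry is narrow, and labs disagree, so I need to test it in this line. For now, my slide will say "affects spindle microtubule dynamics, direction being tested".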